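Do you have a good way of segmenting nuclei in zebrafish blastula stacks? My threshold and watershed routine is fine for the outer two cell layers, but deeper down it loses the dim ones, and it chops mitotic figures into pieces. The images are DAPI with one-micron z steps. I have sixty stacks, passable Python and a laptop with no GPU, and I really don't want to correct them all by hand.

I'd use Cellpose with its pretrained nuclei model. Install version 3, since the larger model in version 4 is very slow without a GPU.

Correct the depth dimming first by fitting a smooth curve to each slice's 99th percentile intensity within the embryo, then dividing by it. Downsample in xy to about one micron per pixel, provided nuclei remain at least ten pixels across, and supply your measured diameter. Segment slices in 2D and join them with stitch_threshold around 0.3, which is much faster than full 3D. If dim nuclei are still missed, lower cellprob_threshold to -1 or -2.

Tune on three stacks, checking against hand counts in shallow and deep crops. If mitotic figures still fragment, correct ten to twenty cropped slices in the GUI and fine-tune the model, deciding beforehand whether anaphase counts as one object or two. Then run the batch overnight, or use a free Colab GPU.

If you only need counts and positions, try 3D Laplacian of Gaussian detection with scikit-image's blob_log first. Blastula nuclei are well spaced, so merging detections closer than one nuclear diameter removes most fragments, and the points make good seeds for your existing watershed.

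Where you can't see deep nuclei by eye, software won't recover them reliably, so restrict the analysis to a consistent depth.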